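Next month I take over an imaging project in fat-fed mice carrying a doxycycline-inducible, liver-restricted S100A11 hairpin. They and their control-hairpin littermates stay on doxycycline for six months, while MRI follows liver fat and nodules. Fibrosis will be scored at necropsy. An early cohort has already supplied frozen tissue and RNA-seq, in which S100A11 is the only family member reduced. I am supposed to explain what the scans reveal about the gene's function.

Sequencing has the same blind spot as qPCR here. Sustained S100A11 silencing in liver may lower S100A10 protein while sparing the transcript, and a quick culture test could miss that too. The evidence is sparse and concerns viral delivery, so I must check our line directly.

I will blot early and final livers for both proteins, using antibodies that tell them apart. After correcting for loading, I will express each as a fraction of the control-hairpin mean and compare it with RT-qPCR from the same liver.

If S100A10 is reduced, I will scan an additional cohort with only S100A10 knocked down, matching depletion, diet and doxycycline. Different labs find opposite effects on steatosis, so I cannot borrow the direction from them. S100A10 loss could also improve our fibrosis scores while adding tumors that obscure protection. I will therefore track nodule count and volume separately.

The effects need not add, so attribution calls for restoring S100A10 and using another hairpin. For now, the scans describe what the induced treatment does.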